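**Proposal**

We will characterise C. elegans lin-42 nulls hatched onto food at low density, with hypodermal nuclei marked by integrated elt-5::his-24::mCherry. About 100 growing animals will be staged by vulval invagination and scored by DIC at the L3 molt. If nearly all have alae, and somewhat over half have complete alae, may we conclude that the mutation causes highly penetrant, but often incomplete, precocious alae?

**Review**

You would be describing a mutation from labelled animals, so I considered whether the label could shape the result. Probes sometimes do, as when a tight-binding lipid sensor in Toxoplasma produces the very cluster of vesicles that it appears to reveal. In lin-42 nulls, both scm::gfp and mlt-10::gfp make precocious alae much rarer.

Such interference depends on the particular construct, though, and doesn't follow from hypodermal expression alone. Yours is the elt-5 reporter, with which fed lin-42 nulls show about the same frequencies of any alae and complete alae as unmarked ones at this molt. The outcome that you describe would also agree with the unmarked phenotype.

The conclusion would stand for animals that reach the L3 molt. Go ahead with this strain, reporting partial and complete alae separately as planned.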